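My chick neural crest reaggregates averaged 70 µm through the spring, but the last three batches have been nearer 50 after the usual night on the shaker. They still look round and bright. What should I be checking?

I'd check live cell input and shaker speed first. Round, bright aggregates suggest healthy cells, but going from 70 to 50 µm means only about a third as many in each.

1. Live cell input may have shifted either way. Too few cells can limit size, but if yours are enteric crest cells, seeding above roughly 0.5 million/ml can also give smaller, more numerous aggregates. That may not hold for other crest cells. Count with trypan blue just before seeding, and stage the embryos, since summer egg shipping and storage can alter development and yield.
2. The swirl may have changed. Rotation speed can affect size, so time the revolutions yourself and confirm that the plate type and volume match your spring runs.
3. Digestion may be harsher. A fresh enzyme lot can strip cadherins without killing cells. If the dates fit, shorten the digest by about a third.
4. The medium may have changed. Compare any new serum, embryo extract or supplement with the old lot.

Look at the existing wells for a clue. Many more small aggregates point towards high density or shear, a sparse well towards low input, and lots of leftover single cells towards digestion or medium. Also check for cells stuck to the bottom.

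Next time, split one prep between half, usual and double density, each at the usual speed and, if you can borrow a shaker, 15 rpm slower. If none restores the size, compare enzyme and medium lots.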